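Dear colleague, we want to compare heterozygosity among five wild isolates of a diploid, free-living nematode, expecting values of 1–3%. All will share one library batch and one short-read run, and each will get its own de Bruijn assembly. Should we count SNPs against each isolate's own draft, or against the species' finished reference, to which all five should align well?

Batch effects would be the usual concern, but your shared preparation and run take care of that. Consider instead that your first option builds the yardstick from the sample being measured. Variation absorbed into a standard no longer registers as a departure from it.

A draft that shatters probably holds alleles on separate contigs. Reads then match their own allele and SNPs vanish, so your most variable isolate could rank last.

Use the finished reference, and check each value against that isolate's raw k-mer estimate. A heterozygous draft can swell by about half with redundant fragments, and lose real sequence, after one small change of setting. Before using yours for anything else, map each isolate's reads back, remove duplicates and calculate depth and SNPs per base. If both are below expectation and the draft is too long, reassemble at neighbouring settings. Where both run high, even on the reference, suspect collapsed copies and exclude those regions from the count.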